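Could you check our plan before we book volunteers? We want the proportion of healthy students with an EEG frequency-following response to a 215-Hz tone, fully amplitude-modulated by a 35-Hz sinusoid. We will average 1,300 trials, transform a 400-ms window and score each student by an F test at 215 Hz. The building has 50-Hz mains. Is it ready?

You allow just one way of qualifying as positive. Whenever some true cases lack the required sign, they end up among the negatives. Synapses silenced by an introduced enzyme, for instance, pass for active ones when their fluorescent label is too faint to see.

Your label is the carrier peak, and your proportion could come out low. An occasional healthy listener shows a response only at a sideband, for reasons that remain uncertain.

So amend the scoring first. Your sidebands are 180 and 250 Hz, and the latter is a mains harmonic. Test everyone at 180 and 215 Hz, and count a response if either has over 4.05 times the mean power of 20 surrounding noise bins. Reserve "not detected" for students who fail both.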